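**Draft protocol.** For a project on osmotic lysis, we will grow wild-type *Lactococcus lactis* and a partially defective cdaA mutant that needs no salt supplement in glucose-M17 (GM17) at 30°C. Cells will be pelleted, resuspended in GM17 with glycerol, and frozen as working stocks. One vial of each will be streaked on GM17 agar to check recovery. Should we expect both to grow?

**Comments.** A fragile strain in a sheltering medium gives me pause, because cells take their acquired tolerance with them into the next procedure. GM17 growth can hide this kind of mutant's tendency to burst in water, which is why lysis assays call for a final culture in unsalted glucose-yeast extract broth.

For that to mislead, though, there must be a challenge whose outcome is being scored. Your cells go from broth to freezing medium to agar, and you only want them alive. GM17 is the normal choice for such maintenance, so expect both to recover.

1. Grow single colonies in GM17 at 30°C without shaking.
2. Resuspend and freeze as drafted.
3. Streak the test vials, and check for growth and purity.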